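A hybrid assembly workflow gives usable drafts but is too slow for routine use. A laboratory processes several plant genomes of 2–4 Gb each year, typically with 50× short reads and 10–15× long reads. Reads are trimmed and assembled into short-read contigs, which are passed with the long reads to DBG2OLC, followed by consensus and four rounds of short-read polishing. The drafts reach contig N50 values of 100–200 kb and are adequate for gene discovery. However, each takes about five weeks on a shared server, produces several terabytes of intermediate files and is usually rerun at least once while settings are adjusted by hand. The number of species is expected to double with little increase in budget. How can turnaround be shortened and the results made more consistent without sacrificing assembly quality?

Start by eliminating full reruns. Put the workflow in Snakemake or Nextflow with fixed software versions, cached stages and automatic deletion of intermediates, and record each stage's runtime.

Plot each species' short-read contig depth against length, and keep contigs over about 300 bp in the single-copy band (including half depth if heterozygous), since collapsed repeats link unrelated reads. Gains vary, so compare with an unfiltered run.

Tune DBG2OLC before consensus, reusing compressed reads (LD 1) unless the contigs change. With k 17, try a small grid of KmerCovTh 2–5, MinOverlap 10–30 and AdaptiveTh 0.001–0.02. Choose on assembly size as well as N50, since permissive settings can create misjoins.

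Run consensus once with the same contigs, in parallel batches on local scratch. Cut polishing to one or two POLCA rounds, stopping when Merqury quality plateaus.

Validate on a finished genome, comparing BUSCO, contiguity and read support, and benchmark Wengan's M mode alongside it as a potentially faster replacement. If queueing dominates the five weeks, reserved server time will help more than changing assemblers.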